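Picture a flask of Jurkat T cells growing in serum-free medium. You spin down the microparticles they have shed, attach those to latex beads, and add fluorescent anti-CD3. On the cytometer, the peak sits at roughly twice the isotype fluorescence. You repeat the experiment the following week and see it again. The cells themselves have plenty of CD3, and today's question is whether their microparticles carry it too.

You cannot tell yet. Antibodies can cling to particles without their antigen, outshining both isotype and empty beads. So process particles from confirmed CD3-negative B cells and monocytes identically, and give equal amounts the same anti-CD3. Subtract their fluorescence, and believe only an excess consistently larger than the variation among those negatives.

Try the antibody on blocked, empty beads too, since labs disagree about whether blocking suffices. If those stay bright, try staining and washing your particles before coupling. Whichever order you choose, the negative particles come along.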